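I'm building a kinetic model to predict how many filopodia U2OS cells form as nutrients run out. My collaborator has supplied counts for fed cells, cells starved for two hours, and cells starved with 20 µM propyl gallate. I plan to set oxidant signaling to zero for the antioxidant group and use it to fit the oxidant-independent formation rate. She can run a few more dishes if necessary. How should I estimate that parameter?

That group cannot serve as your zero. Propyl gallate enhances filopodia formation in these cells during starvation, most likely because its superoxide dismutase-like activity delivers extra H₂O₂ from outside. Your fit could make an activator look like an inhibitor.

Ask her for parallel two-hour treatments: fed, starved, starved with 60 µg/mL catalase, and fed with 0.2 mM H₂O₂. She should also run the first three with propyl gallate, holding ethanol constant, and verify that catalase blocks the added peroxide's effect.

Keep an activating H₂O₂ term if catalase lowers induction and peroxide mimics starvation. Then calculate f = (starved − starved with catalase) / (starved − fed) from the mean counts of every independent run. Constrain the extracellular H₂O₂ branch to account for fraction f of the induced count. Label the remainder "catalase-insensitive," since it may include intracellular oxidants.

If catalase abolishes gallate's extra filopodia, represent gallate as increased peroxide supply during starvation. Fit that increase freely, because its chemistry is unconfirmed and single doses cannot define a dose-response curve.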